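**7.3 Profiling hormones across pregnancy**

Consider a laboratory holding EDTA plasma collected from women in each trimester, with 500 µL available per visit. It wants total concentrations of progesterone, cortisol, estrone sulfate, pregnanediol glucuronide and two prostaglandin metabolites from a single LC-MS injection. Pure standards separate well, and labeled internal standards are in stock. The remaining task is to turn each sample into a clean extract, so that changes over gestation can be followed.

A hurried preparation can understate these concentrations, because precipitating protein carries bound analytes into the pellet. Skipping precipitation risks fouling the column, and adding phosphoric acid to loosen binding can lower recovery further. The key is to **digest with proteinase K before precipitating**, which probably frees the trapped compounds.

1. Mix 500 µL of plasma with internal standards for 5 minutes at 4 °C.
2. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, giving about 0.4 mg/mL and 5 mM. Do not acidify.
3. Shake vigorously at 37 °C for 15 minutes.
4. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, and shake for 10 minutes at 4 °C.
5. Centrifuge at 3,200 × g for 10 minutes at 4 °C.
6. Combine 750 µL of supernatant with 450 µL of water. At about 25% methanol, it needs no evaporation.
7. Load onto about 20 mg of conditioned HLB. Wash with water, then 5% acetonitrile, and elute with acetonitrile, using 1 mL of each.

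Expect to recover roughly three quarters or more, averaged by class. Strong anion exchangers are unsuitable because they can hold back sulfates, while MTBE misses conjugates and most of the prostaglandin metabolites.

The evidence for digestion is narrow and does not rule out other acids, so compare digested and undigested aliquots at three spike levels. Recovery is 100 × (area spiked before preparation)/(area spiked afterwards), corrected for the fraction of supernatant transferred. Use raw areas, since internal standard ratios hide losses.

Spiked, stripped plasma may not mimic native binding. Therefore, also compare endogenous yields in pregnant and nonpregnant donors, confirm a plateau with digestion time, and run an enzyme blank and reference plasma. The results are totals rather than free concentrations, and any parent prostaglandins added later need stability checks at 37 °C.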